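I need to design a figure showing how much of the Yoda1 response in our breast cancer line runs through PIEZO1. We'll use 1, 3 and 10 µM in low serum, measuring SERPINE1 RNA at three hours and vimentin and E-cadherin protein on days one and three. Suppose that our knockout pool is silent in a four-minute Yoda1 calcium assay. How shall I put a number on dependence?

I'm being asked for one number to cover events lasting minutes, hours and days. A compound needn't use the same route throughout, so complete dependence at the start can coexist with partial dependence later. Borrowing the calcium result, or even the SERPINE1 result, for the proteins could inflate PIEZO1's contribution.

Late Yoda1 responses can be wholly channel-dependent, even after four days. They can also be only moderately reduced where early transcripts are clearly weakened. The literature is mixed, and the evidence for persistence doesn't separate exposure time from readout type. Each endpoint in our line needs its own number.

I'll treat the pool alongside scrambled-guide cells, with vehicle for every harvest, in at least three independent experiments. I'll genotype the pool, keep passages low and recheck calcium up to 10 µM at each one. ATP and EGF will test whether calcium signalling and marker induction still work.

For every dose and endpoint, I'll plot R = log(treated/vehicle in knockout) / log(treated/vehicle in control), with its uncertainty. Zero is full dependence and one is none. Weak control responses make R unstable, so my claims will rest on strong responses with low R, confirmed by siRNA. Any residual will be marked as unexplained until I've tested validated null clones.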